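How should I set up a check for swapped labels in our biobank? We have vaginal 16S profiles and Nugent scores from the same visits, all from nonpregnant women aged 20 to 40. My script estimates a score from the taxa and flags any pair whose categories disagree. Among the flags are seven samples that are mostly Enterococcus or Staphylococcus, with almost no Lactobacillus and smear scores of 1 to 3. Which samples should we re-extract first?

Those seven should not be your priority, because 0–3 is the commonest result for such communities. Your script presumably gives four points for absent lactobacilli and none for cocci, then expects 4–6. However, read fractions are not cell counts. A few rods per field could lower the score, although the actual cause is untested.

Base your flags on the scores observed for each subtype. Harmonize taxon names with VALENCIA, then assign each sample to the centroid maximizing θ = Σpq / (Σp² + Σq² − Σpq), with p and q the sample and centroid proportions. Review poor or nearly tied matches. Keep the IV-C subtypes separate, and set low as the expectation for C2 (Enterococcus) and C4 (Staphylococcus). Higher scores also occur, so those would not prove a swap either.

This expectation rests on limited US data. Check it by tabulating your subtypes against blinded scores, counting women as well as samples. For pairs that remain odd, confirm the category boundaries and reread the slide, noting rods and cocci separately, before re-extracting anything.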